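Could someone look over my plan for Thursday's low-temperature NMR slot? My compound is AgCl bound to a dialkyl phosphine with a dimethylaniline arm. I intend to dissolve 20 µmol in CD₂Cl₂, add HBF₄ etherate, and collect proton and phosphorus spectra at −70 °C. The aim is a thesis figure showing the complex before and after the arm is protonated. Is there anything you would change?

Best answer: Swap the HBF₄ for 5 µL of 4 M HCl in dioxane, added over dry ice. HBF₄ hasn't been tested, but probably behaves like triflic acid, which can strip silver as AgCl at −70 °C and leave protonated phosphine. With HCl, silver seems to accept a second chloride and stay attached.

Also book time at −60 and −50 °C, because the Ag–P splitting may only appear there. Going warmer invites decay. Experience covers just one ligand, so verify yours with proton decoupling: silver splitting persists, whereas a phosphonium doublet collapses.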